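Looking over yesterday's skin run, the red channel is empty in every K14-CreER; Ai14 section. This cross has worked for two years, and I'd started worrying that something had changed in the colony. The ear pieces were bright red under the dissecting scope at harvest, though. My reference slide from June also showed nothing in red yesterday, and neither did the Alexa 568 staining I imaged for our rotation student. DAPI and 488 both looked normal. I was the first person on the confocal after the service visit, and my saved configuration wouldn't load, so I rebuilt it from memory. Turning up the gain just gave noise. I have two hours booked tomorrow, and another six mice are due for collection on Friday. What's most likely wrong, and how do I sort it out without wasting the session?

Your rebuilt red configuration is the likeliest culprit, followed by a 561 laser left off or misaligned after servicing. The red ears and blank reference slide clear the colony, so collect on Friday as planned.

1. Today, ask the facility for a working configuration and what the engineer changed.
2. Tomorrow, confirm the June slide is red through the eyepieces.
3. Open an old successful image and reuse its settings, or copy them from the metadata. Check for 561 excitation, a matching dichroic, an active detector collecting about 570 to 630 nm, and a pinhole of one Airy unit.
4. If it's still blank after twenty minutes, try 514 or 488 excitation, which also excites tdTomato. Signal implicates the 561 line. Otherwise, try another detector.

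If it's hardware, request a return visit and use another microscope. Your slides will keep refrigerated in the dark.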